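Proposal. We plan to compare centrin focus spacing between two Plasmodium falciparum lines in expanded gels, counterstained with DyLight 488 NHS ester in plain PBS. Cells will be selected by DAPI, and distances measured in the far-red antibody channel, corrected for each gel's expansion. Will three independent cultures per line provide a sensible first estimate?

Review. Replication cannot rescue a measurement of the wrong feature, and a general stain can favour different features in different diluents. This one highlights dense protein in plain PBS, whereas in 3% BSA it outlines red cell, parasite and nuclear membranes, giving a signal that can be subtracted from DAPI to separate nuclei.

That matters only if the counterstain feeds into the result. Your selection uses DNA and your distances use antibody signal, so neither pattern would alter the answer. Three cultures per line is a reasonable start. Process the lines together, treat each culture as one replicate, and keep the dye in plain PBS as proposed.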